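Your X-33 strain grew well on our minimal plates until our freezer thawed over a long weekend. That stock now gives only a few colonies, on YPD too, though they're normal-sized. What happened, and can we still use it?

Most likely the thaw killed most of the cells. Days spent warm in glycerol, followed by refreezing, can cut viability sharply. Because YPD is affected too, your minimal plates are unlikely to be at fault, and the normal colony size suggests the survivors are healthy. The cells may also have settled while the stock was liquid, so a scrape from the top now picks up very few.

You can almost certainly still use the strain. X-33 has no plasmid to lose, and one thaw is unlikely to have changed it genetically. I would make a new stock now:

1. Pick three or four typical colonies and restreak each on YPD. Grow them for two to three days at 28 to 30 °C.
2. Check them under the microscope for budding yeast without bacteria, since a stray contaminant is easily picked from a sparse plate.
3. Streak each on minimal glucose and minimal methanol plates, with biotin but no histidine. X-33 should grow well on both within about three days.
4. Grow two isolates that pass overnight in YPD, add sterile glycerol to 15 to 25%, mix well and freeze several vials of each at minus 80 °C.
5. Streak from one vial a few days later to confirm good recovery, and keep the old stock until then.

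If you need more colonies, thaw the old tube once, mix it thoroughly to recover settled cells, and spread 100 µL on YPD. Put another 100 µL into 5 mL of YPD for a day or two as a backup, then streak that out.

Ask for a fresh vial if the isolates grow slowly, differ from one another or fail on either minimal plate. It is also worth streaking the other important stocks from that freezer soon, starting with anything irreplaceable, and storing one of your new vials in a different freezer.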